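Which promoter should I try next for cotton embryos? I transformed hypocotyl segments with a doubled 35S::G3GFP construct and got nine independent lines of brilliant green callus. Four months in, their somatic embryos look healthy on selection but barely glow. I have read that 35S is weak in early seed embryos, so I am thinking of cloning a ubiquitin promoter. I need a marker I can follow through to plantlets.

Replace G3GFP with sfGFP or Clover, and keep your promoter for now. Doubled 35S can give strong fluorescence in four-month somatic embryos, whatever it does in early zygotic ones. These three proteins look alike in cotton callus, but G3GFP pales after differentiation. The evidence comes from one cultivar, so regenerate old and new constructs together, with several lines each in the same backbone. Compare callus and equally developed embryos at one exposure, subtracting empty-vector background. If only G3GFP dims, suspect the variant. If both do, revisit the promoter or tissue.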